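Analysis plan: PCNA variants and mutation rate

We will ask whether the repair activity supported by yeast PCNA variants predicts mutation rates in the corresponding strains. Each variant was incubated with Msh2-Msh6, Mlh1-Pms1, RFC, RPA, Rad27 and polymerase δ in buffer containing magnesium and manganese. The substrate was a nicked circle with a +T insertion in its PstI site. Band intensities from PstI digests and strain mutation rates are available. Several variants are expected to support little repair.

PCNA activates Mlh1-Pms1, so each variant may change the amount of nicking beside a site that PstI can already cut on one strand. PstI nicks the insertion-free strand of unrepaired +T DNA, and an opposing nick within about five nucleotides usually releases repair-sized fragments. Only a small fraction of molecules is affected, but that could reorder the weak variants. A shared blank lacking PCNA or Mlh1-Pms1 would conceal it.

1. We will treat covalently closed, supercoiled substrate with PstI alone and look for nicked circles, then confirm cleavage using oligonucleotide heteroduplexes nicked near the insertion.
2. Where feasible, we will repeat key measurements with a C-C mispair, which is much less susceptible, although not immune.
3. Every variant will be rerun beside its own polymerase-free reaction. Substrate, Msh2-Msh6, all other proteins, nucleotides and metals will be identical. This pairing is the essential step.
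4. Following linearization and PstI digestion, percent cleaved will be calculated as 100 × fragments / (fragments + full-length linear DNA). We will report both raw values and use the complete value minus its paired control in the rank correlation with mutation rate.
5. We will verify once that endonuclease-dead Mlh1-Pms1 eliminates the polymerase-free signal.

Polymerase δ can also restore the site by strand displacement, which we will limit by keeping its concentration low. Values obtained without Msh2-Msh6 will not be subtracted, because removing the complex can increase displacement, especially with abundant Rad27. Mispair dependence will instead be judged by loss of repair with Msh2-Msh6(F337A), which is defective in mispair binding but retains suppression. Because suppression involves PCNA binding, we will check it for each variant by comparing F337A with omission of the complex.

The correction is approximate, since polymerase may repair some molecules counted as background. We will therefore avoid interpreting small differences in rank.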